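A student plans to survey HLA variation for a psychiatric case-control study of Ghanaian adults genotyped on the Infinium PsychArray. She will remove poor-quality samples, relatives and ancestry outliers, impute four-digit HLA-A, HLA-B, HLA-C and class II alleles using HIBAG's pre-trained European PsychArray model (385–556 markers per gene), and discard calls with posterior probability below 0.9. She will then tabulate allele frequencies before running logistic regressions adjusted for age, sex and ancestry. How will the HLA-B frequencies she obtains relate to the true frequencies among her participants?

The step I'd examine is the transfer of a European model to Ghanaian chromosomes. HIBAG can only return alleles present in its training set, using the SNP haplotypes that accompanied them there. HLA-B is exceptionally diverse, and alleles important in West Africa, including B*53:01, B*42:01 and B*15:03, are rare in Europeans and will be poorly represented or absent. Even shared alleles can sit on different haplotypes. This would be tolerable if it affected a few percent of chromosomes, but B*53:01 alone accounts for roughly a tenth or more in many West African populations. Removing ancestry outliers does nothing to fix the mismatch.

You might hope that the 0.9 cutoff rescues the table, and it will remove many wrong calls. However, it will preferentially discard carriers of poorly represented alleles, leaving a subset enriched for haplotypes familiar to the model. Some errors will also survive, because the posterior only compares the options that the model knows.

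Her HLA-B frequencies will therefore be systematically distorted. Expect a large share of participants, possibly most, to go uncalled, with characteristic West African alleles generally undercounted or missing and well-recognised shared alleles inflated. Ancestry adjustment in the later regressions cannot restore the lost or mistaken genotypes.

She should use an African or multi-ancestry reference with substantial West African representation and validate it by sequence-based typing of a random subset, including people with low-confidence calls. She should also report call rates and compare thresholded frequencies with dosage-based estimates before testing associations.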